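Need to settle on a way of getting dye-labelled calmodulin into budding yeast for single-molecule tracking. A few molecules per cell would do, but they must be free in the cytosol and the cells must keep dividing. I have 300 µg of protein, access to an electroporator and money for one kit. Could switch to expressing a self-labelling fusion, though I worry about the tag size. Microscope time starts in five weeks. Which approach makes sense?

I'd electroporate the labelled calmodulin. It is small, you need very little inside, and electroporation avoids the endosomal trapping common with delivery peptides. Spend the kit money on labelling or dye cleanup, since free dye can masquerade as delivered protein.

Wash log-phase cells into ice-cold 1 M sorbitol and mix 50 µl with desalted protein at about 1 µM. That uses under 1 µg per pulse, leaving plenty for optimisation. In 2 mm cuvettes, compare 0.75, 1.0 and 1.5 kV at 25 µF and 200 ohms. Wash thoroughly, allow 30 minutes' recovery in low-fluorescence medium, and include unpulsed and no-protein controls.

Choose the gentlest setting that gives mobile internal spots in cells that go on to bud on an agarose pad. Expect some binding at the bud tip, neck and spindle pole body, where calmodulin normally works.

Start a HaloTag fusion now as insurance, expressed weakly as an extra copy. The tag is twice calmodulin's size, so check localisation and, ideally, complementation. SNAP-tag is smaller but usually labels less well in yeast. Deleting PDR5 improves dye retention.

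If electroporation hasn't given trackable molecules in dividing cells by the end of week two, switch to the fusion.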